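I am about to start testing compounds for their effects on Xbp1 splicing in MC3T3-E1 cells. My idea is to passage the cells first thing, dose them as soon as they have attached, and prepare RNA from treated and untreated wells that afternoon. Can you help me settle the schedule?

Seed at least 24 hours before dosing or collecting an unstressed baseline. In these cells, passaging by itself triggers substantial Xbp1 splicing, which crests around 6 hours after plating and is back to baseline a day after plating. Your afternoon controls would already be activated, which could hide weak compound effects. The response goes with attachment and spreading, so skipping trypsin will not avoid it. Plate the previous day, keep the cells subconfluent, and harvest all wells together. Wait longer if controls show more splicing than a subconfluent culture undisturbed for about 48 hours.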